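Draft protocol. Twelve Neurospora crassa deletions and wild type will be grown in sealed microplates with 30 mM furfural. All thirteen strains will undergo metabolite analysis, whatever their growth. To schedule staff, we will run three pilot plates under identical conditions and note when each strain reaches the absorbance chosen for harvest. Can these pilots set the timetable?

Comments. Furfural evaporation might alter the timing, but the plates are sealed.

This resembles a screen in which one assay is trusted to reveal every defect. Such screens can lose Neurospora deletions that, for reasons unknown, are sensitive on agar but ordinary in liquid. Some of these twelve may be like that. However, that error requires someone to dismiss a strain, and here all are analysed. Slow spreading on agar cannot change when a well reaches its harvest absorbance, so the pilots answer the question.

1. Read the pilots every 15 minutes, subtracting blanks and starting absorbance.
2. Record each strain's mean time to target and its range.
3. Schedule staff to cover those ranges, and harvest as planned.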